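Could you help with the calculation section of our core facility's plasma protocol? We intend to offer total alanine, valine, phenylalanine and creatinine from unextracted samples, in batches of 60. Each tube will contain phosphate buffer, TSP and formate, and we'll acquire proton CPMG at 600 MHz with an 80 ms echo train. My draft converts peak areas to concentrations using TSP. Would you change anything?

Yes. Protein broadens and attenuates these peaks, concealing up to about a third, and it attenuates TSP as well. Formate is a workable replacement reference.

Record matching protein-free standards with good shims. For every resolved peak, find how far its full half-height width exceeds the standard's, in Hz, then deduct formate's own increase to remove shimming effects. Call the result W and report visible concentration × (0.567 × W + 0.9984), which comes within roughly 10% of the total. Make this compulsory for every tube, and route badly overlapped or missing signals to another assay.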